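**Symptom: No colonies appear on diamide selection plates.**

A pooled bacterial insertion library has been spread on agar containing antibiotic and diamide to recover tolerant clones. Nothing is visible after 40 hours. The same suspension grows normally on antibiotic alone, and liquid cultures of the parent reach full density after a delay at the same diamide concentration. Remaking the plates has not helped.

**Likely cause:** The concentration is too high for single cells, possibly by about tenfold. Diamide is spent when it oxidizes thiols, which probably lets a liquid population deplete it and restart. A cell sitting alone on agar is continually exposed to more from the surrounding gel. Pretreatment and antibiotic may increase its sensitivity.

**Remedy:** Establish a separate dose for solid medium.

1. Prepare a fresh series around a tenth of the liquid dose. For 2 mM in broth, use 0, 50, 100, 200, 300 and 400 µM.
2. Plate with the actual screen's cell density, pretreatment and antibiotic.
3. Read at 40 hours, and use the level at which colonies stay discrete with no satellites.
4. Move up if satellites appear, and down if only the control grows.

Avoid tenfold dilution steps, which can skip the entire useful range. Only about fourfold may separate leaky plates from empty ones. Do not prolong incubation, since spontaneous mutants may emerge. Recalibrate whenever strain, medium, pretreatment or density changes, and verify each recovered clone in liquid.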